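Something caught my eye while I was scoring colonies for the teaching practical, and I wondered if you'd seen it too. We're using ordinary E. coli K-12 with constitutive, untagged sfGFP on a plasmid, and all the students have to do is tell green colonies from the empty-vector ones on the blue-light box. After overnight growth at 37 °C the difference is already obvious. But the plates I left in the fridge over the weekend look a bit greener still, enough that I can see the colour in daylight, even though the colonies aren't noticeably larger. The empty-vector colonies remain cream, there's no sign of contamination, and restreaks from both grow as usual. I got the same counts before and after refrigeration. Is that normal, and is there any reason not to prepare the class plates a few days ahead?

Yes, that's normal, and preparing the plates ahead is fine. sfGFP is very stable, and its chromophore needs oxygen and time to form. In the fridge growth essentially stops, but protein already made carries on maturing, including in the poorly aerated middle of the colony. The colonies therefore get greener without getting bigger, often enough to show in daylight. Your unchanged counts and cream controls are just what you'd hope for.

I'd grow them overnight at 37 °C as usual, then store them at 4 °C, inverted, in a bag or wrapped in Parafilm, and away from light. A few days is ideal, and a week or two is usually fine for scoring colour. If you're selecting with ampicillin, keep the incubation to about 16 hours so that satellite colonies don't confuse the counts.

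Take the plates out 30 to 60 minutes before class so condensation clears, as fogged lids make scoring harder. Give all the groups plates of the same age, and put a known green and a known empty-vector plate beside the light box for reference, since ordinary colonies can glow faintly through the orange filter. The daylight colour is a bonus, too, because students can make a prediction at the bench and then check it under blue light.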